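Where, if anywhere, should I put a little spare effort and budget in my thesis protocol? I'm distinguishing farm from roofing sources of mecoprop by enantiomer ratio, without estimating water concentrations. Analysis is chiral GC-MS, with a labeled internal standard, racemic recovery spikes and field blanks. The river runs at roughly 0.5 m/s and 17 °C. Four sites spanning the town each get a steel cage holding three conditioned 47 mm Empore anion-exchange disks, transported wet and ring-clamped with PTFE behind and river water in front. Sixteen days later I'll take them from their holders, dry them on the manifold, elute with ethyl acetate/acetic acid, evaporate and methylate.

An enantiomer ratio forgives a lot. Flow and temperature will alter uptake between cages, but an achiral sorbent collects both forms of mecoprop equally, so calibrating sampling rates would buy nothing. Incomplete elution, evaporation losses and methylation yield should also affect both alike. The racemic spikes will expose unequal instrument response, and the blanks cover contamination.

The two forms stop being interchangeable when they meet something living. As described, each disk has PTFE behind it but nothing between its face and the river. Over sixteen days at 17 °C, that face is likely to collect silt and grow a biofilm directly on the sorbent. Microbes can degrade one mecoprop enantiomer faster than the other, and the preference depends on the community. Binding to the disk may give some protection, but incoming molecules still have to cross that film.

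Nor can I assume that the four disks would grow the same community. One below a town drain could be colonized quite differently from one below farmland. The risk is therefore a site-dependent shift that looks just like a changing mixture of agricultural R-mecoprop and roughly racemic roofing leachate. An internal standard added in the laboratory arrives too late to reveal it, and neither recovery spikes nor field blanks spend sixteen days submerged.

There is a physical cost to the bare face as well. Empore disks are soft, and a steel cage won't exclude grit moving at 0.5 m/s. An abraded or clogged disk could be difficult to dry and elute on the manifold. A shorter deployment would reduce both problems, but might miss the rain that washes mecoprop off roofs and fields.

A fine membrane would keep sediment and most microbes off the sorbent. It can still foul on the outside, but it separates that growth from the accumulated mecoprop. Uptake will be slower, which costs some signal without favoring either enantiomer.

My spare budget would go on a prewetted 0.2 µm polyethersulfone membrane over each disk, clamped under the existing ring without trapped air and removed at retrieval.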